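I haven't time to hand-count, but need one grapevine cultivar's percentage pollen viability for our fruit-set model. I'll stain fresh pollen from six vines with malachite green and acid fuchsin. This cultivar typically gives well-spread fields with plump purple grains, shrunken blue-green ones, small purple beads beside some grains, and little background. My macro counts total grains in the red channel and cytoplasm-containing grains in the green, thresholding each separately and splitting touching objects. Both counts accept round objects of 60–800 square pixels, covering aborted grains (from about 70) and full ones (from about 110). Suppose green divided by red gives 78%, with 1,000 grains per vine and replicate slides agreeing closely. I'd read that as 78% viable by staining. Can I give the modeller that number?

Your 6,000 grains make counting noise small, and agreeing slides show repeatability, but a macro can repeat the same mistake on every slide. What matters is which objects enter each count.

The choice of channels makes sense. Blue-green walls absorb red light, so both kinds of grain should show in red, while purple cytoplasm absorbs green strongly. Well-spread fields and little background limit trouble from clumps and stain haze, and your size window includes the aborted grains, so they shouldn't be lost from the denominator.

That leaves the purple beads. They are probably extruded cytoplasm, and they are round and the same colour as the material your green count detects. Splitting touching objects would help turn them into separate particles. Only size keeps them out, yet your green count accepts objects from 60 square pixels, although full grains start at about 110. Any bead in that gap would be scored as an extra viable grain.

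Would this cancel in the ratio? Beads without a green-stained wall may be faint in red, and so add only to the numerator. For example, 68 full grains and ten beads per 100 real grains would give your 78%. Even if the beads entered both counts, they would still push the percentage up. You haven't given their sizes, so the bias could be small, but nothing you describe rules out a substantial one.

I wouldn't send 78% yet. Rerun the saved images with the green minimum raised to about 100 square pixels, keeping 60 in red for the aborted grains. Then spend a few minutes on the detection overlays from a field or two per vine, confirming that full grains are retained and beads are excluded from both counts. Once those look right, give the modeller the recalculated figure as viability by staining.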